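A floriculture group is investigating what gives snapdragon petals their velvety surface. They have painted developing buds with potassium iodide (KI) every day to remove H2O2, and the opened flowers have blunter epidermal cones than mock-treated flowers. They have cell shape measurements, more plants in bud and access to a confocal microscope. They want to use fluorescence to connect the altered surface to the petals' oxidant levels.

The natural first move is to stain for H2O2 alone. Superoxide is converted to H2O2, so removing the product seems unlikely to affect the precursor.

However, the superoxide level reflects both production and removal. If H2O2 influences either, days of scavenging can move both species. In mature Arabidopsis petals, repeated KI raises the superoxide signal, apparently by lifting a restraint exerted by H2O2. The mechanism is unknown, findings vary among labs, and roots that overproduce oxidants can respond in the opposite direction. Snapdragon therefore needs its own test.

Each image gives roughly I = B + kC, where B is background, C is the oxidant level, and k depends on dye loading and microscope settings. When k is matched between groups, it cancels:

R = (I treated − B treated) / (I mock − B mock).

Two species that can each change require two such ratios.

1. Prepare mock, KI and 5 mM n-propyl gallate groups. The last scavenges superoxide and should lower its signal.
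2. Divide mature, stage-matched petals between two dyes in 50 mM phosphate buffer, pH 7.4, treating these Arabidopsis conditions as starting points.
3. For superoxide, use 40 µM dihydroethidium (DHE) for 30 minutes. Excite at 514 nm and collect 520–600 nm.
4. For H2O2, use 10 µM CM-H2DCFDA for 30 minutes and wash three times. Excite at 488 nm and collect 500–570 nm.
5. Saturation breaks the proportionality, so set DHE gain on KI petals and CM-H2DCFDA gain on mock. Check all groups, then lock the settings.
6. Image the same adaxial region throughout and calculate R for each dye.

If snapdragon behaves like Arabidopsis, R will exceed one for DHE and fall below one for CM-H2DCFDA. Neither dye is perfectly specific, so these are relative indicators. That pattern would mean KI shifted the oxidant balance, and the blunt cones could reflect less H2O2, more superoxide or both.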